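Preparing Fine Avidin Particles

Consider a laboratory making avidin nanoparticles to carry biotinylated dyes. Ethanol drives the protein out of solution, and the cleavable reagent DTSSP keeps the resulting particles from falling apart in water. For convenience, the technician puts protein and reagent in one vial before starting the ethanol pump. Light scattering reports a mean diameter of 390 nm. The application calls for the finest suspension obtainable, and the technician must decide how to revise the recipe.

The first variable to examine is when the crosslinker enters. One might expect a generous early dose to capture particles in their infancy. With a small oligomeric protein, however, diameter can climb with the amount of DTSSP present during desolvation. A plausible but unproven explanation is that the reagent joins neighboring clusters as ethanol pushes them together. Adjusting the proportion of ethanol generally achieves less.

The smallest particles are therefore sought in two stages. In the first, four volumes of ethanol are added slowly to protein alone, at about 3 mg/mL, and the particles are sedimented. In the second, they are sonicated into amine-free aqueous buffer and treated with 5 mM DTSSP for one hour at 4 °C. Quenching with 30 mM Tris and washing complete the preparation.

Support for this rule is narrow, so each new protein needs a direct comparison of both orders of addition, with size and recovery measured. Where unfixed cores redissolve, the minimum protective dose is included early. The trend does not imply that DTSSP added after assembly also enlarges particles.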